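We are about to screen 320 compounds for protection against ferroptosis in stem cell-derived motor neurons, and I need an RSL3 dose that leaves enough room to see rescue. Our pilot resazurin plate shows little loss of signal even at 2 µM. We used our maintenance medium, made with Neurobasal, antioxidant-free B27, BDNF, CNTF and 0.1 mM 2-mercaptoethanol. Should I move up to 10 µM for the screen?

Take the 2-mercaptoethanol (BME) out of the treatment medium and repeat the pilot. This thiol can shield neurons even from direct GPX4 inhibition, despite your choice of B27. Your wells may therefore already contain a protectant, and forcing death with more RSL3 risks screening against off-target toxicity.

Exchange the medium thoroughly, and prepare all dilutions for those wells without BME. Keep a second arm in the original recipe, using the same differentiation and seeding density. The effect has been inconsistent across labs, and this arm will tell you whether it applies to you.

Expose both arms for 24 hours, halving RSL3 stepwise from 2 µM until you pass 1 nM. Give each medium its own vehicle wells and cell-free blanks, and compute percent survival as 100 × (treated − blank) / (vehicle − blank). Make sure that withdrawal alone is tolerated.

From the BME-free curve, pick the lowest dose that reliably kills most cells while allowing rescue by 1 µM ferrostatin-1. Then screen in that same medium, with ferrostatin-1 as the positive control on every plate.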